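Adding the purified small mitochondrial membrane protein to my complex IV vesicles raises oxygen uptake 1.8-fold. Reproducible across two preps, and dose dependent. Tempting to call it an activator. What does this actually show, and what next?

So far it shows only that something in the preparation speeds respiration. My first suspicion is uncoupling, since a proton leak from the protein or its detergent would also be reproducible and dose dependent.

1. Repeat the titration with valinomycin plus FCCP in potassium buffer. Stimulation that survives full uncoupling supports activation, while its disappearance points to a leak.
2. Run matched detergent buffer and an unrelated small membrane protein, plus cyanide to exclude background oxygen consumption.
3. Assay solubilised oxidase, because permeabilising vesicles can expose inward-facing enzyme to cytochrome c and mimic activation.
4. Test for leaks directly in oxidase-free liposomes containing pyranine.

If activation holds up, measure cytochrome c kinetics and look for binding by co-migration on blue native PAGE.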